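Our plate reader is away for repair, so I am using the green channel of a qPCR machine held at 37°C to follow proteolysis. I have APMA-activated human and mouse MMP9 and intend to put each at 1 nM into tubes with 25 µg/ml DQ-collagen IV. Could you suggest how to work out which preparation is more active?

Switch the comparison to DQ-gelatin, which both enzymes cleave. Your collagen is human, and at 1 nM you should expect human MMP9 to give a rising signal while even active mouse MMP9 stays at blank level.

Record raw fluorescence from 25 µg/ml gelatin for 30 minutes, diluting around 0.25 nM human and 1 nM mouse enzyme. Where rates scale with concentration, compare (sample slope − blank slope) / enzyme concentration. Evidence for the collagen difference is limited, so confirm it with spare tubes containing each enzyme and a blank.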